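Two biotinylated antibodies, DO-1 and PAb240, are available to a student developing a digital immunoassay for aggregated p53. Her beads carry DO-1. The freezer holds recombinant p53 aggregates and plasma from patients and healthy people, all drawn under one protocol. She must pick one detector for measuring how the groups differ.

Most people would first test recombinant aggregates and pick the brighter detector, DO-1.

**Why does that disappoint?** Healthy plasma also reads high, probably because native p53 dimers and tetramers can bind DO-1 twice.

**What does PAb240 change?** It recognises a site exposed by unfolding, so normal oligomers stay largely silent, although unfolded monomers may contribute.

**How should she decide?** She should run both detectors on at least ten patient and ten healthy plasmas, then keep the one that separates them with controls near the blank, even if its signal is weaker.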